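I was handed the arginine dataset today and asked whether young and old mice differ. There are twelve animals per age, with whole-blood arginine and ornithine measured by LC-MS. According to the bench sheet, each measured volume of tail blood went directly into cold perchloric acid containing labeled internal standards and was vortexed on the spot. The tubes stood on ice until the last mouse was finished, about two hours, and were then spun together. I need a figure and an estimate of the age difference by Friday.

Arginine in mouse blood can go on turning into ornithine after the draw, most likely for as long as arginase remains active. With untreated blood, two hours on ice can leave plasma arginine under 20 µM and ornithine over 150 µM, however neat the bleed. If these had been ordinary EDTA tubes, I would have wanted each centrifuged at once and the plasma quick-frozen.

These samples, though, were mixed into perchloric acid as they were taken. That denatures the enzymes in both cells and plasma, so the tubes on ice held extract and precipitated protein. There was no working arginase during the wait, and spinning them together was fine. I have no reason to request new bleeds.

I'll do the normal review of calibration, internal standard signals and quality controls, then plot every mouse by age. For each amino acid I'll report the difference in means with a Welch 95% confidence interval. I'll label the axes as whole-blood concentrations, since plasma reference values don't apply directly, and send the figure on Friday.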